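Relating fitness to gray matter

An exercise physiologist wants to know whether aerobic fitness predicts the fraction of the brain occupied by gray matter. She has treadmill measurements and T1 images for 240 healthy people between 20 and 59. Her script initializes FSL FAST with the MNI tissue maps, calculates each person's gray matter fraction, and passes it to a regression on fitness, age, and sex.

The MNI initialization is the detail that matters. Even as a starting point, those priors can shift labels from gray to white, distorting the fraction before any regression is fitted. An age covariate cannot be trusted to repair this, and priors averaged from her current outputs would retain part of the distortion.

She should begin again with prior-free FAST runs on the bias-corrected, extracted brains. After reviewing them for systematic errors, she builds one template per decade by matching gray matter intensities, aligning rigidly to MNI, and alternating averaging with progressively finer nonlinear registration until changes level off. Warping the prior-free partial volume maps to these templates and averaging each tissue yields her priors. She registers the appropriate set to each person and resegments with `-A` and the transform in `-a`, adding `-P` so that the priors also guide final classification. These results supply the regression.

Repeating the regression across segmentation methods reveals how sensitive the fitness coefficient is. Only manual labels can establish segmentation accuracy, which is worth checking because direct evidence beyond age 40 is sparse.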